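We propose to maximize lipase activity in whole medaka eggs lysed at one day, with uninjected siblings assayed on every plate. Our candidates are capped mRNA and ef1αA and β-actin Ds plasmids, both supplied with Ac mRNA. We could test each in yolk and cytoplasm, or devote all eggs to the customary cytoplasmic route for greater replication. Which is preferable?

Review. Native lipase might seem the main threat, but the uninjected siblings will measure that background.

My concern is that the second option gives dissimilar candidates only one condition. Any that works best elsewhere will be undervalued, however many replicates are run. DNA-based sensors screened at one temperature can likewise appear dead, probably because temperature alters their folding. Here the fixed condition is injection site, and the likely outcome is a precise tie that conceals the best producer.

Take the first option. With luciferase, only ef1αA gains substantially in yolk, reaching about 3.5 times its cytoplasmic activity. Inject 2–4 nL, with plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL, and allow a quarter more eggs for yolk deaths. If lipase follows suit, use ef1αA in yolk for production.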